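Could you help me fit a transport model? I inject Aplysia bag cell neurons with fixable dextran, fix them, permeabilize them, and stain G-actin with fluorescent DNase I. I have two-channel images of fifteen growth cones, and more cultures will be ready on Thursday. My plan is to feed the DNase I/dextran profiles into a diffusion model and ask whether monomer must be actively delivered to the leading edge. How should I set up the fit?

Your fit will depend on the steepness of the gradient, so first use Thursday's cultures to measure how much of each region's stain cannot be washed out. DNase I labels filament pointed ends and mitochondria as well as monomer. Dextran corrects only for thickness, and your model would treat all that anchored signal as diffusing actin.

1. Split the cultures into sister groups of about a dozen cones each, and plan to repeat this across cultures.
2. Load one group with dextran, fix in formaldehyde, and then permeabilize.
3. Extract the other group alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, brought to about 1000 mOsm with salts and sucrose. Wash once and fix.
4. Stain both with 5 µg/mL DNase I, image identically, and subtract background.
5. In fixed-first cones, compute R = DNase I/dextran by region, masking pixels with negligible dextran. Enrichment is E = R(periphery)/R(center).
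6. For each region, compute f = mean extracted-first DNase I / mean fixed-first DNase I. Leave dextran out, since extraction removes it.
7. Fit the model to both R and R × (1 − f), bootstrapping both groups, and report both fits with f.

Expect f to be highest in the center, where mitochondria bind probe and exclude dextran. Your present profiles would then probably understate peripheral enrichment, and so the gradient your model must explain. Evidence for that direction is limited, so let your own f decide. A higher peripheral f would mean the enrichment could be an artifact.

The correction is unvalidated and assumes that extraction removes all monomer while preserving other sites. Neither profile gives absolute concentration or the polymerization-competent fraction, so keep the model in relative units.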